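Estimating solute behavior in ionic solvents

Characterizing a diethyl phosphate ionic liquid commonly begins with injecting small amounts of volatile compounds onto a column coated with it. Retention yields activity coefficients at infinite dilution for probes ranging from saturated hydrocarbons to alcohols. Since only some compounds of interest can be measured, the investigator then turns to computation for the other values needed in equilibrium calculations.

The telling detail is that absolute values are wanted for both nonpolar and polar solutes. Any of the usual COSMO-RS levels can rank such a varied set, but their numerical biases depend on chemical family.

For hydrocarbons, the sensible starting point is the cheapest, BP-SVP-AM1, which typically lies below experiment but closest to it. BP-TZVP widens the shortfall, whereas BP-TZVPD-FINE lifts alkanes about an order of magnitude above their true values. FINE is nevertheless preferred for alcohols, ketones and ethers. Expense is a poor guide, probably because the treatment of molecular interactions limits accuracy more than the quantum chemistry does.

Support for this ordering is confined to pyrrolidinium and morpholinium diethyl phosphates, and results elsewhere are mixed. To check it, calculate the measured probes at all three levels, using files that match each parametrization. Halve results obtained with separate ions unless they are already on an ion-pair basis. Then select, family by family, the level minimizing the root mean square of ln(γ∞ calculated/γ∞ measured). Subsequent designs should still tolerate errors of about twofold.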